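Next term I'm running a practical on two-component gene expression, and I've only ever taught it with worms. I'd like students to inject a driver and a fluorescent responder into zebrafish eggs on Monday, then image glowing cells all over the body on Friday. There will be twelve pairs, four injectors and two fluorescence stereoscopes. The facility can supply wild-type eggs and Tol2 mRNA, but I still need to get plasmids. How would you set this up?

I would use the Q system, with ubi:QF-VPR as the driver and 5xQUAS:EGFP as the responder, both in Tol2 vectors. The ubi promoter stays broadly active on Friday, at four days. Gal4-VPR expressed this way can kill nearly every embryo, whereas most tolerate QF-VPR. Gal4's DNA-binding domain seems responsible, so milder versions may not be safe either. Ask nearby fish labs or check Addgene now, avoiding the toxic original full-length QF.

Even QF-VPR is harmful at high doses, so rehearse with 1, 3, 7.5 and 15 pg of driver in the full mix, counting healthy, glowing larvae on day four.

1. Prepare a mix of clean plasmids containing your best driver dose (1 ng/µl gives 1 pg), 10 ng/µl responder, 25 ng/µl Tol2 mRNA and 0.05% phenol red, plus driver-only and responder-only controls.
2. Set up about fifteen crosses with dividers on Sunday. Release them in batches so everyone gets one-cell eggs.
3. Run three 40-minute rounds of four pairs, with needles already loaded and calibrated. Each pair injects 1 nl into about fifty eggs, aiming for the cell.
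4. Keep them in E3 at 28.5°C, removing dead embryos daily and checking fluorescence on Tuesday.
5. On Friday, anaesthetise with tricaine and image in agarose grooves. Fifteen minutes per pair takes ninety minutes overall.

Tell students to expect scattered glowing cells, especially in muscle and skin, because injected DNA is inherited mosaically. Beginners lose many eggs, so inject a reserve batch yourself, and keep uninjected siblings to show yolk autofluorescence.

For a more even glow within one tissue, cross established tissue-specific Gal4 and UAS lines, which are generally healthy, as a demonstration. Finish on Friday, since larvae become regulated at five days in the UK and EU, and check your local rules.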